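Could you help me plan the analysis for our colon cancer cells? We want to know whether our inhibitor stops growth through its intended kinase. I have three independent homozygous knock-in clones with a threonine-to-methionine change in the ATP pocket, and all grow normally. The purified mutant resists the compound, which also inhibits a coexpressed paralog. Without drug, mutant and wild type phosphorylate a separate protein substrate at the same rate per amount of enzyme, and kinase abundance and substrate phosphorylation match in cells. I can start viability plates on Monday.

You can use the ordinary EC50 comparison. It becomes misleading when a gatekeeper substitution weakens the enzyme, so that cells depend more on a second kinase that the drug also inhibits. Your mutant phosphorylates its substrate at the wild-type rate, and the cellular measurements agree. There is no lost activity for the paralog to replace.

1. Seed the parental line and all three clones at the same density, chosen so that untreated wells are still growing exponentially at the endpoint. Run the lines side by side with the same drug stock.

2. Apply a dilution series wide enough to define both plateaus, leaving room at the top for resistant clones. Keep the solvent concentration constant, and include vehicle wells and medium blanks. Add an unrelated drug as the routine check on general sensitivity.

3. Subtract the blanks, normalize each line to its own vehicle wells, and fit a four-parameter logistic curve. If a clone barely responds at the highest dose, report a lower bound for its EC50.

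4. Calculate R = EC50(mutant)/EC50(wild type) for each clone within each experiment. Repeat on at least three separate days, adding runs if you cannot resolve a 1.5-fold change.

5. Average the log ratios across days, calculate a 95% confidence interval, and convert back to the ratio scale. Show the clones separately so that readers can see whether they agree.

6. Read the result as usual. An R clearly above one across clones, with no matching shift for the unrelated drug, supports growth inhibition through your kinase. A narrow interval around one indicates that something else, possibly the paralog, limits growth at those doses. A wide interval calls for more replication.

Go ahead with Monday's plates using the clones you have.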